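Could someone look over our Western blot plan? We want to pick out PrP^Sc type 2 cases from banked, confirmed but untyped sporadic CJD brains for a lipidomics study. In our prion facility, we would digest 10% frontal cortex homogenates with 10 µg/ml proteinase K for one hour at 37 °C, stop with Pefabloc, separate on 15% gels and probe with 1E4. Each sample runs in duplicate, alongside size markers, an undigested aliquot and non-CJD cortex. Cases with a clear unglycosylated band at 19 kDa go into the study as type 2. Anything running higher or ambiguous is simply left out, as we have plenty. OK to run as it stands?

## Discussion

Typing relies on proteinase K trimming PrP to a characteristic end point, near residue 82 for the 21 kDa type 1 core and residue 97 for the 19 kDa type 2 core. A 15% gel can resolve that difference. However, a 10% brain homogenate contains roughly 10 mg/ml protein, so 10 µg/ml provides only about one part enzyme per thousand, some five to ten times less than customary typing digests. A mixture of partly trimmed fragments is likely.

If incomplete digestion merely made type 2 run high, those cases would be discarded at little cost. The important question is whether an unwanted case could show a convincing 19 kDa band. The 1E4 epitope, around residues 97 to 108, lies right at the type 2 cleavage site, and the antibody favours fragments cut close to it over longer ones. Band intensity therefore need not reflect abundance. With an illustrative tenfold preference, a fragment making up a tenth of the material would look as strong as all the rest.

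Cleavage is ragged, so a type 1 brain could yield minor fragments near 19 kDa that survive mild digestion and are exaggerated by 1E4. Genuine mixtures of types 1 and 2 are also common and could appear to be clean type 2. Duplicates would reproduce either error, while the non-CJD cortex tests only for background from normal brain. Excluding ambiguous lanes would not help when the misleading band is clear.

The plan therefore carries a substantial risk of admitting type 1 or mixed cases, although the frequency is uncertain, and should be changed before running. Digest with about 100 µg/ml proteinase K, and probe a parallel blot with 3F4, which detects both types. Accept cases whose 19 kDa band persists with both antibodies and has no 21 kDa partner.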